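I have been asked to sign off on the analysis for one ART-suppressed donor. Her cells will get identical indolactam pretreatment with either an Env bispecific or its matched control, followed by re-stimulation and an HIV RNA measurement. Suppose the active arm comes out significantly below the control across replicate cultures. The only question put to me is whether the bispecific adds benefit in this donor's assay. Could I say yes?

My first thought is that indolactam pretreatment itself depresses the second response in some donors. That would worry me if I faced a null with a faint control, or a comparison against untreated cells alone. Here, though, both arms get the same agonist, and a significant difference would mean that enough signal remained to see one. Knowing whether her baseline fell would not change my answer. Given that outcome, I will sign off that the bispecific further lowers inducible RNA in this donor under this regimen.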